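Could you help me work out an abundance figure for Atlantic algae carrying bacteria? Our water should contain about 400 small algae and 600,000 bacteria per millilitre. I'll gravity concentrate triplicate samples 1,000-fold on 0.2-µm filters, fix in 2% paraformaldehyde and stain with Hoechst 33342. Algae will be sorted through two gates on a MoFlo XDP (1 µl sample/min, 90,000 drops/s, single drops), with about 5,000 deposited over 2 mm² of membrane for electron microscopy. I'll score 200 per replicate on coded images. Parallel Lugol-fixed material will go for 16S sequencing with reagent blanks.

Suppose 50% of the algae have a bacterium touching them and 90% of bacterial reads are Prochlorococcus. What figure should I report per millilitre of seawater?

Your images register contact, so the useful comparison is how much contact you would see if no algae carried bacteria. The concentrate holds about 600,000 bacteria per microlitre, delivering 10,000 per second into 90,000 drops. Roughly 11% of sorted drops will therefore contain a free bacterium. But sharing a drop doesn't mean touching on the membrane. About 550 stray bacteria over 2 mm², with a rough contact area of 10 to 30 µm² per alga, give chance contacts below 1%, far short of 50%.

Cells could also stick together during concentration and fixation, when encounters are much more frequent. Indiscriminate sticking should broadly sample the surrounding community, however, and Prochlorococcus is normally a minority of Atlantic bacteria. A 90% share argues strongly against that, provided your sequenced material is sorted algae, plastid reads are excluded and the blanks are clean. Bulk concentrate would tell you nothing about the partners, and you would then want a less concentrated sample to check the contact frequency.

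I would report about 200 algae with attached bacteria per millilitre of seawater, from 0.5 × 400, substituting your measured algal count and weighting the two gates by their abundance. No further concentration correction is needed. Sorted-cell sequences would support saying that the partners are predominantly Prochlorococcus, but read fractions aren't cell fractions, so 180 per millilitre would be only a rough figure for that pairing. Contacts hidden beneath algae or lost in handling will be missed.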